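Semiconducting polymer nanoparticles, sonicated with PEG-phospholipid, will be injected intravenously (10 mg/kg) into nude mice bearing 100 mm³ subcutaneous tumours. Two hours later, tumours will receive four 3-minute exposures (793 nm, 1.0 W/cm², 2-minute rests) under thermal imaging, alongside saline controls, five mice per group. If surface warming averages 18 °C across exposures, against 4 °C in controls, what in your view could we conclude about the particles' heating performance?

The particles would be effective photothermal heaters in vivo, adding about 14 °C of surface warming at this dose and irradiance.

Saline controls capture absorption by skin and blood under the same exposure schedule, so the excess is attributable to the particles. Heat carried over the short rests could raise later peaks, but both groups share that schedule, and it cannot create the gap. Some particles will still be circulating at two hours, but those within tumour vessels also supply useful heat. From a skin temperature in the low thirties, the surface would reach roughly 50 °C, enough to damage tissue within minutes, although temperatures deeper in the tumour may differ.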